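Can a fair-looking score favour one group? Among Arabidopsis families infected with a wilt fungus, the least stunted can harbour the most fungus. Development time probably connects the two, so choosing plants for apparent health partly chooses them for speed.

In dopamine transporter imaging, brains are scaled to a template and a fixed number of bright voxels is averaged. Small heads end up with oversized target regions, only the brightest core is sampled, and binding reads high. Each score carries a passenger trait.

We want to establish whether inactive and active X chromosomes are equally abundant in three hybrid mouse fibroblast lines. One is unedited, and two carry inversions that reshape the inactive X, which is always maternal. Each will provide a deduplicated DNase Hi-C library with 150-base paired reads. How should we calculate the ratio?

Shape varies among the objects being counted, and where shape contributes to a count, some will seem too plentiful. Folding probably corresponds to development time or head size. Limited evidence shows that within-chromosome pairs inflate the inactive X, suggesting false gains.

Unlike head size, folding has no correction formula, and dividing by the unedited line fails when edited lines are more inflated. Therefore keep only between-chromosome pairs with mapping quality at least 30 at both ends, excluding X-to-X pairs. Assign each end by its own variants. Divide the maternal/paternal X ratio by the pooled ratio for balanced autosomes, and judge departures from 1 against the autosomes' scatter.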